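A bacterium that lives inside algal cells can fall to a small share of 16S sequencing reads when the cells are washed with bleach (sodium hypochlorite). This happens with a chlamydial symbiont of the dinoflagellate Cladocopium. It is abundant in reads from rinsed cells and falls to a few percent or less after bleaching, yet it sits both inside the cells and on their walls. The usual reading, that whatever bleach depletes is a surface dweller, would discard a real endosymbiont. The experiments at risk are those that use a bleached sample to decide which bacteria live inside a host. The warning sign is a taxon that is common in rinsed cells but scarce in bleached ones.

The cause is unknown. One possible explanation is that most of these bacteria are outside the cell, perhaps as an infectious stage, in which case the low share is accurate. Another is that bleach damages DNA inside the host, affecting the symbiont more than other bacteria.

Establish location by imaging. Run taxon-specific fluorescence in situ hybridization (FISH) on rinsed, unbleached cells, with an antisense control probe, and count internal and wall-bound signals in orthogonal views of confocal stacks from a few dozen positive cells. Clear internal signal means that the taxon is at least partly intracellular, however much bleach depletes it, while signal confined to the wall means that it is surface-attached in the cells examined.

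This is a workable way to show internal residence, and transmission electron microscopy can confirm it. If you cannot image yet, start by limiting what you report. Give the taxon's share of reads in both rinsed and bleached cells, and compare rinsed cells with the culture filtrate for evidence of association. Do not treat the bleached-to-rinsed ratio as the proportion living inside. Each percentage is a share of a different total, so their ratio does not measure that proportion.

In this one symbiosis, the low share after bleaching holds throughout the host's growth cycle, and by day and night. Other bacteria, other hosts and gentler washes may or may not behave the same way, so apply the same check before ruling out an endosymbiont there. True surface bacteria are also depleted by bleach, so depletion is not evidence of internal residence either.

When a taxon is abundant in rinsed cells and drops after bleaching, keep it on your list of possible endosymbionts. Until you have imaged it, report it as closely associated (inside the cells or tightly attached to them), with its location unresolved.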